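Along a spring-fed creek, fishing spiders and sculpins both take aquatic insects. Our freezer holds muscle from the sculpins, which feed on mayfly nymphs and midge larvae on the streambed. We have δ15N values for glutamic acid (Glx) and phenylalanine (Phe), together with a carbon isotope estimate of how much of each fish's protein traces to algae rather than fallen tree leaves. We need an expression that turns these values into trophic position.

Each ordinary feeding step enriches Glx in 15N much more than Phe, widening their difference by about 7.64‰. Counting steps therefore requires a starting value and a check that the steps are ordinary.

Algae start at about +3.4‰ and C3 leaves at about −8.4‰. If a fraction f of the protein traces to algae, the combined starting value is:

β = 3.4 × f − 8.4 × (1 − f)

Next, consider the steps. A spider in the chain would require a separate term, since spiders apparently contribute only about 1.9‰. Here, however, the tissue comes from fish that eat streambed insects. The fishing spiders share that food but are not a link leading to the sculpins, so every step takes the usual value.

A fish at position TP stands TP − 1 steps above the producers, so:

δ15N_Glx − δ15N_Phe = β + 7.64 × (TP − 1)

Solving yields the standard equation:

TP = 1 + (δ15N_Glx − δ15N_Phe − β) / 7.64

Apply it unchanged to each sculpin, carrying through the uncertainty in f, the measurements and the constants.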